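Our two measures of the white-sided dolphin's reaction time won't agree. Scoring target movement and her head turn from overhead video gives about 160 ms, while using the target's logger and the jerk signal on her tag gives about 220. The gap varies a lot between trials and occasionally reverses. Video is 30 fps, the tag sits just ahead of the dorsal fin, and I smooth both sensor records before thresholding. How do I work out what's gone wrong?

My best bet is that you are timing different movements, with smoothing adding error. Her head can turn before the body near the dorsal fin moves, and the jerk threshold may only catch the following fluke stroke. If you pull the target by a line, its logger can also start your clock early by registering tightening and rotation before the target travels. Video frames are 33 ms apart, which adds scatter and could cause some reversals, but shouldn't produce a 60 ms average gap.

Take about 20 trials, including the worst, and overlay raw and smoothed signals with the video onsets. Compare video with logger for the target, then video with tag for the dolphin, to see which end holds the gap.

If the raw logger signal leads, time both measures from visible target travel or, if her tag records echoes, the sharp turn in target range. Check that the echo barely changes during the lead, since she may detect an asymmetric target rotating.

If smoothing shifts the onsets, reduce it to 10 ms or less and trace back from each threshold crossing to where the signal leaves baseline. One-way filters delay onsets, centred ones can advance them, and weak responses cross thresholds late. If the raw jerk still lags, score movement at the tag site on video. Agreement there means the head-to-body delay is real. A gap that drifts or jumps between sessions suggests the clocks, so tap the tag and logger together on camera before and after each session.

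If it remains unclear, film a session at 120 fps or more, with the tag further forward if possible. Use the head turn for her earliest movement, and report the jerk separately as the body response.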